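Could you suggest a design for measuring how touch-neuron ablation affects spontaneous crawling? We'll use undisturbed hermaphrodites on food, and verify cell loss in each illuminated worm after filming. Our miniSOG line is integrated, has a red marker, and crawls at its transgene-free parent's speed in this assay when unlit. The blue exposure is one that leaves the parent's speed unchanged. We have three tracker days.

Most people would worry about incomplete killing, but your inspection of every illuminated worm covers that.

The natural design uses unlit siblings, so the control carries the tool too. A control that is already partly affected leaves less for the treatment to change. Touch-neuron miniSOG can slow worms in darkness, making ablation seem ineffective, and because results vary among labs, each line needs checking against transgene-free animals.

Your description already supplies that check. The unlit line moves normally in the relevant assay, and light alone has no effect.

Use the ordinary sibling comparison, then. Randomly divide synchronised carriers between illuminated and dark plates, and run both on all three days. Let them settle for 30 minutes, record for 15, and estimate the difference in speed with a confidence interval, accounting for plate and day.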